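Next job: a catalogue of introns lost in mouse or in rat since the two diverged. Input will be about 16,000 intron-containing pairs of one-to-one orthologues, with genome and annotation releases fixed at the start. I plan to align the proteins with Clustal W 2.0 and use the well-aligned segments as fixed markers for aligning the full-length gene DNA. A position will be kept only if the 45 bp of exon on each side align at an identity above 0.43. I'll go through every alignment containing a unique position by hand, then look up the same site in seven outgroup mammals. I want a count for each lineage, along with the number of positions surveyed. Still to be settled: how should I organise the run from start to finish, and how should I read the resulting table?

The obvious reading is that an intron present in one rodent and in the outgroups, but cleanly missing from the other rodent, was lost in that second lineage. The run follows from that.

1. Fix one transcript pair per gene, and record each coding intron's position and phase.
2. Align the proteins, set the markers and align the gene DNA.
3. Apply the 45 bp, above 0.43 filter to shared and unique positions alike. Count each passing position once to get the number surveyed.
4. Inspect every unique position, confirming splice sites in one species and uninterrupted exon sequence in the other. Reject assembly gaps, annotation errors and retrocopies.
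5. Score each outgroup as present, absent or unreadable.
6. Tabulate gene, position, phase, intron length, rodent states, outgroup states and call.

Presence in rat and the outgroups with absence in mouse is a mouse loss, and the reverse is a rat loss. Absence throughout the readable outgroups suggests a gain, while conflicting or insufficient evidence leaves the site unresolved. Report both loss counts against the number surveyed. Expect losses to be rare, so put confidence intervals on them before calling one lineage faster.

Could another aligner move the markers enough to change these calls? That would require ambiguous alignment around the introns. Mouse and rat orthologues are typically over roughly 90% identical as proteins, so programs will agree almost everywhere. They differ mainly in repetitive or gappy stretches, which are not used as markers. A misplaced marker would also have to pass the flank filter and manual inspection, where a shifted intron would show up nearby in the other species.

The choice of program might move a few borderline positions in or out of the denominator, but the reading holds. Use Clustal W 2.0 as planned, and take the confirmed counts as lineage-specific losses among the positions surveyed.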